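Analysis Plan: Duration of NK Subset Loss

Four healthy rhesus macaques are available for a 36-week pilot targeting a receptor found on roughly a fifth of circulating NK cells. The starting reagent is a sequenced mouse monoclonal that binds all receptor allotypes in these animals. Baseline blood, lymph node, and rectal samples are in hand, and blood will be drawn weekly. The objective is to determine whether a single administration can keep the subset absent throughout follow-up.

Serum concentrations will reflect production by transduced muscle minus clearance, which anti-drug antibodies (ADA) can accelerate. We will not assume the failure rates of vectored HIV antibodies, whose heavy mutation may greatly inflate that risk. Accordingly, we will first evaluate ungrafted mouse variable domains on tagged, half-life-extended rhesus IgG1-LS, in AAV9 carrying three miR-142 target sites. Seronegative animals will receive 3 × 10^12 genome copies/kg across six intramuscular sites without immunosuppressants, which would perturb NK cells.

We will plot antibody, ADA, and target counts together for each animal. Depletion equals 100 × (1 − current count/baseline count), with tag-positive cells counted as survivors. Tissues and receptor-bearing CD8 T cells will be analyzed separately.

Transient ADA of a few µg/mL during the second month will not count as failure. Grafting or immunosuppression will be considered when increasing ADA coincides with antibody collapse and cell recovery.

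Prior support is narrow and possibly influenced by SIV infection, so we will report week-36 success with an exact binomial confidence interval.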